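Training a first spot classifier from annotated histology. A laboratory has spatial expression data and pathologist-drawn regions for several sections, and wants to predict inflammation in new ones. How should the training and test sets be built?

Split by patient, keeping all of each patient's sections together. Neighboring spots and serial sections are so similar that a random spot split exaggerates performance. With fewer than about ten patients, leave one out at a time. With more, reserve 20 to 30% for a final test and tune by patient-grouped cross-validation on the rest. Include inflamed and uninflamed tissue on both sides, and check that inflammation isn't confounded with batch.

Overlay the annotations on the spots to confirm alignment. Call a spot positive when at least 70% of its area lies in an inflamed region, and negative when it lies in tissue the pathologist judged uninflamed. Exclude folds and poor spots, and drop ambiguous borders from training, but score them separately in testing.

Ask whether unmarked tissue was actually reviewed. Outlines can omit whole infiltrates, penalizing a classifier that finds them. Before training, check every section for unmarked spots with high immune expression, and have them graded blind among annotated and random spots. Relabel only those confirmed, or exclude the suspects if nobody can review them.

Start with regularized logistic regression on about 2,000 variable genes, log-normalized, weighting so that no class or patient dominates. Do gene selection, scaling and threshold choice within the training folds, and leave the test set at its natural class balance.

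Report precision and recall for each patient, with original and revised labels, alongside a simple immune gene score as a baseline. If new sections will come from other runs, also try holding out a whole batch. Then retrain on everything for routine use.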